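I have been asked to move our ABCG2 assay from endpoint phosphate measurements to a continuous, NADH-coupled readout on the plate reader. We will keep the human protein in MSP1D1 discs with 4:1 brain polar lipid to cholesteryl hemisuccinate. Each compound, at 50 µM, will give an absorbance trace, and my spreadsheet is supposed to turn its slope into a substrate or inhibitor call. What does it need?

Changing the detector leaves the transporter's behaviour intact. In these discs, 50 µM topotecan slows ATP consumption even though it is transported and speeds consumption in liposomes. A formula equating slower with inhibitor would mislabel it, and possibly others.

I need two more columns. One will compare each compound's liposome ATPase rate with vehicle-treated liposomes. The other will compare its own uptake with and without ATP, remembering that this assay needs validating and a negative alone cannot exclude transport. I will make every reduced slope return "retest in liposomes".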